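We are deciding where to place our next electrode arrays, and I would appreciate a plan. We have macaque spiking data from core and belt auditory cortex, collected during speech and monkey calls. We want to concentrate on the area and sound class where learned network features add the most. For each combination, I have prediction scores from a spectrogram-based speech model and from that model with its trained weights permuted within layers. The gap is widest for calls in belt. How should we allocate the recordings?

Gaps like yours arise from two sources: what training adds, and what permutation takes away. Permuted trained weights can discard acoustic information that a newly initialized network carries through. That penalty depends on the stimuli, so it could put calls first without learning helping them most. Direct evidence about its size is limited, so measure it before committing arrays.

1. Generate several seeds of the architecture with default initialization. Retain the fixed preprocessing, but import no trained weights or normalization statistics.

2. Score them, and run the same lagged regression on the model's input spectrogram. Their early layers should land near that score. A large deficit calls for a search for saturated or silent units.

3. For every area and sound class, compute trained minus fresh, which is the learning benefit, and fresh minus permuted, which is the effect of your control.

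4. Allocate recordings by the first quantity, viewed beside the better of a cochleagram and a log-mel baseline, chosen on validation data.

If calls in belt still lead beyond the variation across seeds and neurons, concentrate there.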